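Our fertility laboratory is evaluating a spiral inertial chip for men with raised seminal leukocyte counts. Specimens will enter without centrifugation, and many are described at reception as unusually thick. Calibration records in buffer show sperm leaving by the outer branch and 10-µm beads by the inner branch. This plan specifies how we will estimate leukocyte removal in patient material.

Most people would dilute 50-fold, run once, and expect buffer-like performance. With thick semen, however, most large beads can exit alongside normally focused sperm. We will therefore run diluted, bead-spiked specimens four times at the calibrated flow, reloading only the outer fraction. The opening pass or two mainly condition the fluid, perhaps by disrupting residual gel, so removal will be judged after the later passes. Each pass will have its own bead count and an image to check for return to the inner wall. Because supporting evidence is sparse, actual leukocyte counts will confirm the endpoint.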